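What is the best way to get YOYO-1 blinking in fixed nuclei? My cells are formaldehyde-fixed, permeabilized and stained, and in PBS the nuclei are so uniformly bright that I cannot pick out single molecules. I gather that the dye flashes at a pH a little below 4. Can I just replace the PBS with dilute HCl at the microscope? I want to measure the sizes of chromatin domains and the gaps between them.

A direct swap would alter the things you want to measure. Abruptly acidified nuclei can shrink by about 40% in volume within minutes, despite fixation and despite the low salt. Reaching the same acidity over hours distorts them far less and yields more localizations on a lower background. Mix PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose, and seal your cells in it immediately, before it turns acidic. The enzyme slowly generates gluconic acid. Image three to five hours later, when a parallel sample reads about pH 3.7.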